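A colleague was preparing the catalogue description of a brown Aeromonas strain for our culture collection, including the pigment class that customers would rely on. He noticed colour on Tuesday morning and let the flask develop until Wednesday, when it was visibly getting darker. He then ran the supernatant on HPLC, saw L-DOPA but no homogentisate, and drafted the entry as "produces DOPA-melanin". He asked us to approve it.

The entry should wait. Active darkening sounds like the right stage, but free homogentisate can largely vanish within about half a day of the first colour, probably because it oxidizes into products that keep polymerizing. Wednesday's sample cannot exclude pyomelanin, and colourless *Aeromonas* cultures contain L-DOPA too.

He should regrow the strain and collect as soon as any brown shows, acidifying and freezing the supernatant immediately. Since the timing is established for very few strains, he should add flanking samples no more than 12 hours away. The description should follow from those chromatograms.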